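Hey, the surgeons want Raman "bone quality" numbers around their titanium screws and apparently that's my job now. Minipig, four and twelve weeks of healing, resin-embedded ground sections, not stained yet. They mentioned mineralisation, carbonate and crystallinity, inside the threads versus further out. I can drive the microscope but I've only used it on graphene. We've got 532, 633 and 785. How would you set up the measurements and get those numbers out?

I'd use 785 nm to limit fluorescence, and measure before staining, since stains can swamp the signal.

Polish the surface, calibrate on silicon and record a resin-only spectrum. Start with a 50× objective, 10 to 20 mW at the sample and three 10 s accumulations over 350 to 1800 cm⁻¹. Repeat one spot to check for damage.

Take about ten points in each of three or four threads, and a similar total 1 to 2 mm away. Avoid pores, cracks and lacunae. Record new and old bone separately, because tissue age affects all three numbers, and photograph the positions to check after staining.

Remove spikes, subtract the baseline and scaled resin spectrum (using 812 cm⁻¹ if it's PMMA), then calculate:

- Mineralisation is the phosphate 960 area divided by amide I (1620 to 1700). The 430 area over amide III (1215 to 1300) is weaker but less sensitive to orientation. If you use it, keep baseline anchors off the matrix shoulder at 380 to 410. Fit 375 to 500 with four phosphate Gaussians plus one near 392 for the shoulder, and sum only the four, since counting the shoulder overstates mineral, especially in young bone.
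- Carbonate substitution is the 1070 area divided by the 960 area, fitted to separate the neighbouring phosphate bands.
- Crystallinity is the reciprocal of the 960 band's full width at half maximum.

Keep the grating, section orientation and processing fixed. Average by region within each animal, since the pig is your statistical unit. Expect lower mineralisation inside the threads at four weeks, with the gap narrowing by twelve.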